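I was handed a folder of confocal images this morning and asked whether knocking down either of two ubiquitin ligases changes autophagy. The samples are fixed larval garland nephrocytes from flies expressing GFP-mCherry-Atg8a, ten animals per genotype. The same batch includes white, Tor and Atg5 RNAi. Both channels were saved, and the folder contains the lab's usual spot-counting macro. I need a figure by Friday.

The detail that matters is that these are garland cells. They are highly degradative and probably clear the reporter almost as soon as autophagy delivers it. I shouldn't expect big labeled autophagosomes, and the macro might give its highest score to blocked cells full of unused reporter. The red channel won't rescue me, since mCherry is irregular here, perhaps from aggregation of the cleaved tag.

What I need is the green signal remaining in the whole cell, with less meaning more autophagy. After checking that driver, temperature, UAS count and microscope settings match, I'll outline cells at their midplane and record mean GFP minus background. I'll average the three brightest representative cells per larva and divide by the white RNAi group mean. That gives me ten replicates per genotype.

The evidence for this readout is thin and labs disagree, so I'll look at the controls first. Tor RNAi should fall below one and Atg5 RNAi above it. If they do, a ligase knockdown that dims the cells becomes a candidate for electron microscopy.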